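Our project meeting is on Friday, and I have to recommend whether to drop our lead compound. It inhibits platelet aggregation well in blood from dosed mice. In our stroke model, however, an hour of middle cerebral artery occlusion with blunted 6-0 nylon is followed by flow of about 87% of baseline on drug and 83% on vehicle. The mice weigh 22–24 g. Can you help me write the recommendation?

Recommend deferring the decision. Your vehicle mice leave only 17 points to recover, probably because pulling out uncoated nylon removes most of the obstruction. A useful compound could easily give these results. Propose a retest with collagen-coated filaments, which are meant to provoke thrombosis that outlasts withdrawal.

1. After blunting and disinfecting, dip the tips repeatedly in a 1 mg/ml suspension of aggregometry-grade fibrillar collagen. Air-dry them and weigh a batch before and after to confirm about 5 µg apiece. Avoid heparin.
2. Run vehicle mice with coated or bare tips of the same diameter. Require flow below 20% of baseline, occlude for 60 minutes, and watch the following hour. Look for coated recovery of very roughly a third of baseline. If it is nearly complete, check collagen activity and load. If mortality is excessive, use less.
3. Size the drug experiment from that variance, keep poor reperfusers in the analysis, and assess swelling-corrected infarcts and neurological scores at 48 hours.

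Tell the meeting that the pilot is essential, because this model rests on limited evidence and has not been validated with conventional antiplatelet drugs.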